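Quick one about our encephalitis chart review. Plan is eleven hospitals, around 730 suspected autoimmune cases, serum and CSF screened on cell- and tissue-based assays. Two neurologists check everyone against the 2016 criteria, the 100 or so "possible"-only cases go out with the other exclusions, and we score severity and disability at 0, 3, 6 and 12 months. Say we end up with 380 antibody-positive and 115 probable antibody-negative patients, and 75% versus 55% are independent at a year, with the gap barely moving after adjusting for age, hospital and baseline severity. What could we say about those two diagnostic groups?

The groups enter by different routes. A relevant antibody can secure a diagnosis in a fairly mild illness, whereas probable antibody-negative disease needs supporting MRI, CSF or biopsy findings. Dropping the "possible" cases could therefore leave a more severely affected antibody-negative group. For scale, if all 100 were added and 75% became independent, that group's rate would rise to about 64%, roughly halving the gap. That would matter for a claim about all antibody-negative suspects. However, "possible" is a provisional category that includes mimics, and excluding it is part of defining the diagnosis being compared. The stability after adjustment also argues against age, hospital or measured severity explaining the difference.

Misclassification need not cancel either, because missed antibodies and mimics fall mainly in the negative group. Testing serum and CSF by both methods and having two neurologists apply the criteria limits this. Missed positives would tend to narrow the gap, while mimics would have to make up over a quarter of the group, with none becoming independent, to create it entirely. That is unlikely.

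The data would support saying that, in these hospitals, patients with probable antibody-negative autoimmune encephalitis were less often independent at one year than antibody-positive patients: 55% versus 75%, a gap of 20 percentage points (rough 95% interval, 10 to 30), not accounted for by age, hospital or baseline severity. This is a sound prognostic comparison of the groups as defined, although it does not show that antibody status itself causes the difference.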